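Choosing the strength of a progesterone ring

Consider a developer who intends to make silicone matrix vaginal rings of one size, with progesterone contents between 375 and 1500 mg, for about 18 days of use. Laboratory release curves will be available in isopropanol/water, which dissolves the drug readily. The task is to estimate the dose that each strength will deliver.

The natural first move is to scale dose by drug content or by laboratory release. Both overpredict the benefit of extra drug. In these rings, laboratory release roughly triples across the range, yet release during wear hardly moves. Content does matter lower down, and a 125 mg ring releases less.

The deciding measurement comes from worn rings. Take a few at each of two loadings at least twofold apart, worn equally long and still far from empty. Subtract residual drug from loading, then divide the higher loading's release by the lower's.

If this ratio matches the laboratory ratio, scaling is reasonable within that range. If it is near 1 while the laboratory curves separate, calibrate each loading individually. If it lies between, calibrate each and add another loading. Curves in plain water are no substitute, because a closed vessel can saturate when the body does not.

To calibrate, fit each laboratory curve as a burst plus two exponential pools. Divide both rates by (1 + γ), choosing γ to reproduce that loading's mean worn release. Base exposure predictions on these slowed curves.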